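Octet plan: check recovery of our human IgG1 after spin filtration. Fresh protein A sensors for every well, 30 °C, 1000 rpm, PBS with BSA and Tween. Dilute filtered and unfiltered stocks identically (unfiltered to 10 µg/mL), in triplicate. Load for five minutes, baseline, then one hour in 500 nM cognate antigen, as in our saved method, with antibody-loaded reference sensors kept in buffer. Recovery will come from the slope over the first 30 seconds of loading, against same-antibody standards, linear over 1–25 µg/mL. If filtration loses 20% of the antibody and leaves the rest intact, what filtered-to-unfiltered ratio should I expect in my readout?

Losing a fifth of the antibody would put my filtered wells at 8 µg/mL against 10 µg/mL, since I am diluting both stocks identically without readjusting their concentrations. What I need to settle is whether the signal keeps that proportion.

Protein A has finite capacity, so after five minutes the two loading curves could be drawing together. That would compress a comparison of final heights, and the antigen response would inherit the compression because it depends on how much antibody was captured. But my number comes from the first 30 seconds, when the binding rate follows concentration, and both values sit well inside the range where this same antibody gives linear standards. The hour in antigen comes afterwards and cannot alter a slope already recorded. The antibody-loaded references belong to that later step too, where they track drift and dissociation.

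Could filtration change the rate in some other way? Removing a lot of aggregate or damaging the Fc could alter the signal per microgram, but the case I am predicting is simple loss with the remainder intact. Any trace material from the membrane is diluted into the same PBS, BSA and Tween, and a small refractive mismatch would tend to give an offset rather than a sustained slope. The carrier protein and detergent also make further loss to the plate unlikely to differ between 8 and 10 µg/mL.

As for the sensors, each well gets a fresh one, so neither sample meets a surface worn by regeneration or carrying old antibody. Temperature and shaking are matched, which keeps delivery to the tips comparable, and half a minute of capture removes very little from a well. Ordinary variation between tips should just appear as scatter among my triplicates.

I expect a filtered-to-unfiltered ratio of about 0.80, give or take a few hundredths, corresponding to 80% recovery from the standard curve. I am quite sure of that and will run the method as written.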